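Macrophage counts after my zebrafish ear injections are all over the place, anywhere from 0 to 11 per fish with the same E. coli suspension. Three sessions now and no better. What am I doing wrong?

Most likely, the amount that stays in the ear varies from fish to fish. The vesicle is tiny and easily leaks or ruptures, and E. coli settle in the needle, so one suspension can deliver very different doses. Some scatter is also normal: with a mean of four, chance alone gives counts from about one to eight.

Next session, add fluorescent dextran, use fluorescent bacteria if you have them, and check each ear straight after injection. Use 0.5 to 1 nl, low pressure and a tip of about 5 to 10 µm. Exclude misses, leaks and repeat punctures before counting, since damage recruits macrophages by itself. Vortex just before loading, check the drop in oil every ten fish (1 nl is about 124 µm across), and plate a drop at the start and end. If the dose drifts, suspend the bacteria in 2% PVP40 in PBS and reload more often.

The next suspects are age and timing. The ear changes quickly, so use one clutch at one stage, ideally 3 dpf, and leave out delayed fish. At 4 dpf, macrophages may gather around the vesicle with few entering, so look around low-scoring ears and, if cells cluster there, include a fixed surrounding band in all groups. Inject in batches of ten and score each at the same interval, say four hours.

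Finally, check the counting. Work blind through the z-stack with a fixed boundary, because projections make overlying cells look as though they are inside. Presort for a bright reporter, as dim fish can give false zeros.

To tell these apart, run about 20 infected and 20 PBS fish in individual wells, recording injection order. Counts that track the initial fluorescence point to delivery, a trend with order suggests settling or timing, and high PBS counts mean injury. You can check your existing data for an order effect today.

If PBS fish sit around one or two and the infected group is clearly higher each session, the assay is working, and you just need 20 to 30 fish per group across three clutches. If they won't separate, try the hindbrain ventricle at 30 to 48 hpf, which is an easier target.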